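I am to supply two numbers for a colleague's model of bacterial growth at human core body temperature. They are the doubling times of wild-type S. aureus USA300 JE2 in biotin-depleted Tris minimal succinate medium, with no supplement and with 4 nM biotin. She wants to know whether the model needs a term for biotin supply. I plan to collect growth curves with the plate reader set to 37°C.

Is there any reason to change that setting? There would be if she were asking whether JE2 can ever gain from supplied biotin. In this medium, the supplement has no detectable effect on growth rate at 37°C but takes roughly a third off the doubling time at 30°C. For that broad question, I would run the cooler assay before reporting no benefit.

Her model, however, describes core body temperature. An advantage at 30°C, whatever its cause, would tell her nothing about the rates she needs. If the curves overlap at 37°C, that is a valid answer to her question.

I won't assume that they will overlap, because findings vary between laboratories and I should check with our own strain and medium. I'll wash an overnight culture once, dilute it to OD600 0.0001, and set up three wells at each biotin level. Readings every 15 minutes for up to 40 hours will give me the exponential slopes. The reader stays at 37°C, and she gets the doubling times measured there.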